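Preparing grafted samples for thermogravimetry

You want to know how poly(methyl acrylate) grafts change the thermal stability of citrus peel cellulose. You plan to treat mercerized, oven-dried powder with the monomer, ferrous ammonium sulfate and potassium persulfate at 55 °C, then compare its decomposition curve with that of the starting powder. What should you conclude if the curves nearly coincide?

The usual approach is to react the dry powder directly and read matching curves as showing that grafts have no effect. But that powder gains only about 2% in mass, so you would be comparing two samples of nearly plain cellulose. A day's stirred soak takes the gain past 80%.

To correct this, stir 0.5 g gently in 100 mL of water for 24 h at room temperature. Bring the suspension to 40 °C and stir in equimolar amounts of the two salts for 10–15 min. Their dose needs tuning, so try a few millimolar each. Feed in distilled monomer slowly to 0.24 mol/L, and hold 55 °C for a full 120 min under a condenser. Nitrogen will not improve this preparation, and using half the iron makes it worse.

Wash with water and Soxhlet-extract with acetone for 72 h, since free homopolymer would contribute its own decomposition. Dry and weigh the product. Remake any unsoaked, barely grafted batch, and run the thermal comparison on material with a confirmed large gain.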